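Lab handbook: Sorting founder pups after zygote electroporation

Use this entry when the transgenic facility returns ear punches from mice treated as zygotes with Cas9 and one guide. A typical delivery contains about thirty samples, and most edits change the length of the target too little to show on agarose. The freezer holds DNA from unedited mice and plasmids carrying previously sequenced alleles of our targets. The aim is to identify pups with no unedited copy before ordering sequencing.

Calibrate both annealing temperature and magnesium on known mutants, including one-base indels, before scoring any pup. We use a wild-type-specific primer, but at 1.5 mM MgCl₂ Taq can extend it on small indels, hiding biallelic mutants.

1. Amplify 400–500 bp around the cut normally. Leave samples without product unscored, because failure and large deletions look alike.
2. Design a 20-base inner primer along the protospacer, ending just before the PAM or on its first base, which can reject additional insertions. Place a partner of similar Tm 150–200 bp downstream.
3. Run an annealing gradient on wild-type and mutant controls in ordinary master mix, including Tm +4 °C. Heat can suffice at 16–30 cycles, but results vary between labs, so check every pair.
4. In parallel, test 0.75, 0.8, 0.85, 0.9, 1.0, 1.2 and 1.5 mM MgCl₂. Each 25 µl contains 10 mM Tris pH 8.3, 50 mM KCl, 200 µM dNTPs, 0.2–0.5 U Taq and 0.5–1 ng first-round product. Keep dNTPs and carryover fixed, since both affect free magnesium.
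5. Cycle the titration at 95 °C for 1 minute, then 40–45 times through 95 °C for 15 seconds, annealing near or above Tm for 10 seconds and 72 °C for 40 seconds.
6. Work just above the concentration where wild type vanishes, requiring three positive repeats and blank mutants. Expect a narrow window around 0.8–1.0 mM. If it is impractically tight, try a mismatch-discriminating Taq.
7. Dilute wild type into mutant template, because founders can be mosaic. About 1% can be detectable.
8. Run pups under standard and selective conditions beside wild-type controls. Sequence those with a first-round product but no selective band, since in-frame indels may preserve function.

The assay detects indels touching the five bases before the PAM, so more distant edits can read as wild type. Validation is limited, so verify it separately for blastocysts.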